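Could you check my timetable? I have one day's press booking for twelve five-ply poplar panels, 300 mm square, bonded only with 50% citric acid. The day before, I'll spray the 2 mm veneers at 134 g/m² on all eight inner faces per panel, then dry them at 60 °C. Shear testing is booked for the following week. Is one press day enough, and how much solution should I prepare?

Both answers hang on those eight faces, which mean that each interface gets treated from both sides. That is routine with many adhesives, but it can't be taken as harmless when the binder relies on reacting with the surfaces themselves. And when a whole batch is made before any is tested, one wrong assumption spoils all of it.

With citric acid on poplar, pairing two such coats produces severe delamination, for reasons that haven't been worked out. You would finish on time, have little worth testing, and need another booking.

Spray just four faces per panel, so that each meets untreated wood. These are the tops of the lower four sheets, with the fifth left bare. Each 0.09 m² face takes about 12 g of solution, so 48 faces need about 580 g, plus whatever your sprayer wastes. Mark the coated sides, dry for six hours, and keep the marks upward when stacking.

At 180 °C, run 5 minutes at 1.5 MPa, 10 at 3.0, then 2.5 each at 1.5 and 0.5. Twelve cycles take four hours plus handling, so one day is enough.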